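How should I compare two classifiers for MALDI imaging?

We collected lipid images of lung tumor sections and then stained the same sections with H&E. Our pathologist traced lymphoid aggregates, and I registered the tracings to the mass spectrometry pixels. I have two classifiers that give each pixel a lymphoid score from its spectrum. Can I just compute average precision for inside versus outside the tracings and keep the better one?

Check the outside pixels first. Hand tracing can skip whole aggregates, and a classifier gets punished for finding them. If half the true area were traced, even a flawless classifier would have an average precision near 0.5.

On every section, including any without tracings, take untraced pixels scoring above the upper quartile plus 1.5 times the interquartile range. Combine both classifiers' picks, then add as many random other pixels and some traced ones. Cut matching H&E crops, grouping pixels into patches if they are too small to read. Shuffle them and have another pathologist grade infiltration from 1 to 3 without knowing their source or scores. Agree on the positive grade first.

If the picks beat the random crops in a one-sided rank-sum test and look like the traced ones, the tracings are probably incomplete. If they look like the random crops, suspect the classifiers.

Then compare using the original labels, labels corrected only where reviewed, and labels with disputed pixels left out. Declare a winner only if all three agree.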